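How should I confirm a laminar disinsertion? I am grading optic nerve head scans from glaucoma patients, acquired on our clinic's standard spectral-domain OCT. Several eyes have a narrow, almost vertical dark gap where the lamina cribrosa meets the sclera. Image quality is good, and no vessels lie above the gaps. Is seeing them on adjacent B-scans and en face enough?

Graders usually accept that, but scleral birefringence can darken intact tissue in all those views, because conventional OCT detects only one polarization component.

Rescan with polarization-diversity detection and balanced reference powers. From the two complex signals, reconstruct |E1 + E2|² and find your gap. Then inspect the same slice as |E1|² + |E2|², which is polarization-independent. Filling in means artifact, while persistence without shadowing supports a defect.

If you cannot rescan, report a suspected defect with birefringence artifact not excluded.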